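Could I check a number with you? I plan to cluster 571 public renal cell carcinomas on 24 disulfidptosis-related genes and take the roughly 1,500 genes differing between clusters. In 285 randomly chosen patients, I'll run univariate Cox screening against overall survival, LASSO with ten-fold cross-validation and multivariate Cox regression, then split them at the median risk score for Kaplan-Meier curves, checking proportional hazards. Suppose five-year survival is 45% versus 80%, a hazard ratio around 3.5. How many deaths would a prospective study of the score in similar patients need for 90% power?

I'll start with the arithmetic. For two equal groups, two-sided 5% significance and 90% power, the required number of deaths is about 4 × (1.96 + 1.28)² divided by the squared log hazard ratio. A ratio of 3.5 gives 27 deaths. But would new patients show 3.5?

The same 285 patients would choose the genes, set their coefficients and supply the Kaplan-Meier curves. Screening 1,500 genes yields about 75 hits at p < 0.05 even if none is prognostic, and the model then combines whichever best fit those particular deaths. Cross-validating the LASSO doesn't undo this, because every fold has already contributed to the screen, and the final Cox refit removes the shrinkage. A proportional hazards check won't reveal the optimism either.

Could that be large enough to matter? Renal carcinoma expression carries real prognostic information, so I expect some separation to survive. However, roughly 100 deaths is very little for choosing among 1,500 candidates, and even a fall from 3.5 to 2.5 nearly doubles the requirement, to about 50 deaths. A fall to around 2 is quite plausible. I'm much less concerned about clustering all 571 patients beforehand, since that step doesn't use survival.

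So I wouldn't plan on 27 deaths, which would give only about 44% power if the true ratio were 2. Freeze the genes, coefficients and cutoff, apply them once to the remaining 286 patients, and size the study on that hazard ratio, leaning towards its lower confidence limit. A ratio of 2 needs about 88 deaths, 1.7 needs 150, and 1.5 needs 256. Until you have that estimate, my rough budget would be 90 to 150 deaths, or about 240 to 400 patients followed for five years.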